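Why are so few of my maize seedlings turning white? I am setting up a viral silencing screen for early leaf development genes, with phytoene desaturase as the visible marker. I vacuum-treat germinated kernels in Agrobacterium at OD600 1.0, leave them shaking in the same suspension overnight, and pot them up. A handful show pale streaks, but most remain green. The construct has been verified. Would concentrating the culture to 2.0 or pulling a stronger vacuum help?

The usual approach is to borrow the density used for leaves and push harder when it disappoints, but that assumes more bacteria always give more silencing. With germinated seeds in prolonged contact, success often peaks at a low density, so you may already be well past the best value.

For vacuum-treated maize, start near OD600 0.3. Multiply the volume you want by 0.3 and divide by your stock reading. For 100 mL from a stock at 1.5, that means 20 mL of stock and 80 mL of infiltration medium.

Hold the vacuum and incubation time steady, and set up replicate lots at 0.2, 0.3, 0.4, 0.6, 0.8 and 1.0. This check matters because the optimum shifts with host and delivery, and some systems prefer 0.5 to 0.8. Judge each lot by healthy silenced seedlings per starting kernel, so that deaths count against it.

Excess bacteria may stress seedlings or trigger defences, though the mechanism is unproven. They can also cause pale tissue, so give every density an empty-vector partner and verify those streaks by RT-qPCR.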